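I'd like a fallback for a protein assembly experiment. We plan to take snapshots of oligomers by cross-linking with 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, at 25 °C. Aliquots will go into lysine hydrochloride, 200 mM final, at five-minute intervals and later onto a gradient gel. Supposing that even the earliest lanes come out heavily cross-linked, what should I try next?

Look first at the ingredient you have supplied most lavishly. Many processes respond well to a moderate push and worse to a hard one, as unwanted effects catch up with the wanted one. DNA origami is an example: modest sulfur modification protects these folded particles in serum, but heavy modification makes them misfold and degrade, possibly by weakening base pairing.

Your counterpart is the quench. If it acts slowly, each aliquot goes on cross-linking after its nominal time, and assembly will look earlier than it really is.

I would try less lysine. Under your conditions, coloured product appears fastest at about 50 mM, and more slowly at 200 mM than at 20 mM. The likely reason is that each mole of the hydrochloride delivers a mole of chloride.

Run 20, 50, 100, 150 and 200 mM at pH 7.0, plus 50 mM with 150 mM NaCl. If that last mixture slows toward the 200 mM curve, salt contributes. Read 437 nm every five minutes for half an hour, and divide by the 24-hour absorbance shared by the high doses. Take the quickest condition, then check whether the bands stop changing. Even 50 mM gives only about 70–75% apparent conversion in 30 minutes, so remove the remaining reagent promptly by desalting.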